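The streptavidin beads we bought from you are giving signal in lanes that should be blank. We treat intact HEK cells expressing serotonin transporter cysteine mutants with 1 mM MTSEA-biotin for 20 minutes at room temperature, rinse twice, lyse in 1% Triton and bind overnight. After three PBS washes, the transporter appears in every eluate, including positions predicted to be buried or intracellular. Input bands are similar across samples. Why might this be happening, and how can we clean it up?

Most likely the transporter is sticking to the beads without any biotin. It is very hydrophobic, and overnight binding followed by detergent-free washes encourages it to aggregate. Clear the lysate at 16,000 g for 15 minutes and bind for one hour at 4 °C. Wash four times in buffer containing 1% Triton and 0.1% SDS, adding 500 mM NaCl to one wash, and transfer the beads to a fresh tube before eluting.

The next possibility is labeling of a native cysteine, particularly the exposed Cys109. If your mutants retain it, move them into a C109A background.

The reagent may also reach internal sites by entering cells or carrying over into the lysate. Label healthy monolayers for 10 minutes on ice with 0.25 to 0.5 mM fresh reagent, rinse four times, and include 10 mM NEM during lysis. Avoid quenching with DTT, which removes the label.

To distinguish these, run your current protocol on one mutant without reagent and on the parent construct with reagent. A band without reagent means sticking, while a parent band above that background means native cysteine labeling. Reprobe for actin too, since a reagent-dependent band indicates internal labeling.

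If sticking persists, elute with 50 mM DTT in Triton buffer for 30 minutes at room temperature. This releases disulfide-linked transporter while leaving most adsorbed protein behind.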